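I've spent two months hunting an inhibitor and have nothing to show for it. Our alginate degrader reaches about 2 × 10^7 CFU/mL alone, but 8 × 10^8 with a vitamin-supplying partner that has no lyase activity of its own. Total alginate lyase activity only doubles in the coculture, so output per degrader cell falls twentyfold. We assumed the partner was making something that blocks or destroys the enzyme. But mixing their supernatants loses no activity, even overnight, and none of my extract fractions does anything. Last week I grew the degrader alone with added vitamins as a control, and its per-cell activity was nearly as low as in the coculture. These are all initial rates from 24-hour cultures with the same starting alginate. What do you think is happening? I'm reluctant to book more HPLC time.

I think there is no inhibitor, and I wouldn't book the HPLC. Vitamins reproduce most of the effect without the partner, and your mixing experiment argues against anything blocking or destroying the enzyme. The partner is probably just relieving vitamin limitation, which could lower activity per CFU in three ways:

1. Total lyase levels off as the degrader gets denser, so output per cell falls without any interference. This is my best bet, because forty times as many cells could release enough products to repress synthesis, or exhaust the inducing alginate early. If depletion is responsible, feeding more alginate should restore production.
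2. The starved monoculture is unusually high. Cells that cannot divide may keep secreting enzyme, so activity accumulates against a small population. Activity per biomass should then fall as vitamins increase, even while alginate is plentiful.
3. CFU undercounts the starved cells. If they lose viability or lyse, their enzyme still counts while they don't. Direct counts with a viability stain, plus cell protein, would expose this and give you a better denominator.

First check for a plateau. Grow the degrader alone with graded vitamins to span 2 × 10^7 to 8 × 10^8 CFU/mL, keeping the same alginate and 24-hour harvest. Fit activity against final density n as un/(K + n), where u is the plateau and K the half-saturation density, and compare with a proportional fit. If the coculture lies on the curve at its degrader count, growth alone accounts for its activity.

If a gap remains beyond fitting and counting error, I'd run one time course with the degrader alone, with vitamins, with the partner, and with both, in triplicate. Sample every three to four hours through growth and again at 24 hours. Measure degrader numbers, residual alginate, and lyase in both supernatant and pellet, in case the enzyme's location changes. Split the vitamin cultures in late exponential phase and give half fresh alginate.

For each interval, divide the increase in activity by mean degrader density and elapsed time, then compare at similar density and remaining alginate. If the vitamin cultures behave the same with and without the partner, vitamin supply explains the effect. Any remaining gap is worth testing for consumption of alginate oligosaccharides by the partner, which could remove the inducer. If batch cultures stay ambiguous, keep them dilute by repeated transfer.

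Keep your negative fractions and mixing data. They support a useful result: the partner increases degrader growth fortyfold while total enzyme only doubles.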